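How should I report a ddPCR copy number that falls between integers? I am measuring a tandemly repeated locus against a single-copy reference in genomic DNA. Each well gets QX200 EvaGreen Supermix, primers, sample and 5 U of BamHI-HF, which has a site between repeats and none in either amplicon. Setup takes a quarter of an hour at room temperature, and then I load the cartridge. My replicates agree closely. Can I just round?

Hold off, because the count may be low. BamHI-HF can leave DNA largely intact in that supermix at room temperature, so linked repeats enter one droplet and count once, however well replicates agree.

This behavior is not widely documented, so test it. Incubate 140 ng of DNA with 5.5 U of enzyme in 22 µL of 1× mix for 15 minutes, both at room temperature and at 37 °C. Compare them on a gel with uncut and conventionally digested DNA. Rerun using the condition that matches the digested smear, probably 37 °C, and confirm the count against a predigested sample.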